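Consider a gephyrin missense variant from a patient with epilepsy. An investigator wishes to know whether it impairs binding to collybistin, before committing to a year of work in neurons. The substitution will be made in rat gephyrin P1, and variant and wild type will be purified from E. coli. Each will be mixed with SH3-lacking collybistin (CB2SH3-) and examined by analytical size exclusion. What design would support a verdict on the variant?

Most people would first pool the clean trimer peak of each gephyrin and add collybistin in plain buffer. Under those conditions even wild type gives no detectable complex, so a negative result says nothing about the variant. Gephyrin's higher oligomers, easily discarded as aggregate, do assemble, and brain lipids allow trimers to do so. The comparison must be built on these conditions.

1. During preparative size exclusion, collect the higher oligomers (apparent mass about 1.2 MDa) and trimers (about 315 kDa) separately for both proteins. Note whether the variant makes higher oligomers at all.

2. Combine 1.5 nmol of each pool with 1.5 nmol of CB2SH3- in 90 µL.

3. Prepare a parallel set containing 1.5 nmol of Folch fraction I lipids in dodecyl maltoside (DDM) micelles. Detergent alone is no substitute. Higher oligomers with lipid give the most wild-type complex, while trimers with lipid roughly match higher oligomers without it.

4. Set up each protein alone, with and without lipid, because Folch shifts collybistin's own elution.

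5. Incubate for 30 minutes on ice and run on Superose 6 at 4°C, using 0.01% DDM in the running buffer for lipid samples.

6. Examine the void fractions on a gel for both proteins. If either alone gives a comparable void peak, resolve that aggregation before continuing.

Always compare like pools under like conditions. A failure to assemble need not mean that the collybistin contact itself is damaged, since assembly also requires E-domain dimerization. The dimerization-blocking G483D/S505F variant forms neither higher oligomers nor the complex, even with brain lipids. The column can also miss weak binding.

Report the patient variant as impaired in complex formation only if it falls short where wild type clearly assembles, and make higher oligomers plus Folch the main comparison whenever the variant supplies that pool.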